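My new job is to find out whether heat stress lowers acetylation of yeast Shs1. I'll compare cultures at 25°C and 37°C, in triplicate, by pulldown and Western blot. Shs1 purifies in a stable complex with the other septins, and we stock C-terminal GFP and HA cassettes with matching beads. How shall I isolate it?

Tagging Shs1 would make an engineered protein my baseline. Anything attached can disrupt normal contacts, and a baseline that's already depressed has little room to fall. In Toxoplasma, a fluorescent degradation tag on a kinase can impair movement by itself, probably through bulk, so that removing the kinase seems to do nothing.

Heat could look ineffective in just that way. C-terminal GFP is known to cut the Shs1 acetyl signal severely, and little triple HA appears no safer.

I'll therefore keep Shs1 native and put GFP on Cdc11. After washing in 300 mM sodium acetate with 0.5% NP-40, I'll run 7.5% gels to separate Shs1 from Cdc3, with an shs1 deletion to identify the band. At each temperature, I'll divide that band's acetyl signal by the amount of Shs1 recovered.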